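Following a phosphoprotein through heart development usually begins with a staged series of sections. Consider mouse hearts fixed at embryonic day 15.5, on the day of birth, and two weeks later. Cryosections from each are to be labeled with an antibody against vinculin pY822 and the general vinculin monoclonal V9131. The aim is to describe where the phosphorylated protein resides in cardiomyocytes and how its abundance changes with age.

Treat the two stains as separate maps. During normal development, pY822 is chiefly punctate and cytoplasmic, and neither V9131 nor V4505 reveals that population in fixed tissue. An inaccessible epitope in an altered conformation is suspected but unproven. Accepting only double-labeled structures would exclude most genuine staining.

Use alpha-actinin to delimit myocytes and N-cadherin to delimit junctions, and capture cell interiors in thin, high-magnification optical sections. Authenticate the puncta by their absence from newborn Y822F heart. If the mutant is unavailable, phosphatase sensitivity and agreement with another phospho-antibody offer more limited assurance.

Let negative controls determine the threshold, and report abundance as background-corrected intensity over the entire myocyte area. Report location as J/C, where J and C are the mean junctional and cytoplasmic pY822 intensities. Dividing by the V9131 image does not yield the proportion phosphorylated.

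Expect little signal by two weeks, and confirm the decline using phospho-to-total band ratios on denaturing blots. The enrichment at intercalated discs seen near adult rat infarcts should not be assumed for healthy developing hearts.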